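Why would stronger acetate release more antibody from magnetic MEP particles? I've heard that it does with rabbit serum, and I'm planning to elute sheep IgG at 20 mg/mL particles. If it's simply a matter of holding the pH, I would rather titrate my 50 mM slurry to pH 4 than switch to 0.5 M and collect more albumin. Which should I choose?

The cause hasn't been demonstrated. At pH 4, the ionised fraction of acetate is 1/(1 + 10^(4.76 − 4)), about 0.15. Tenfold more acetate therefore raises both salt and buffering capacity roughly tenfold. Salt might loosen binding, or buffering might keep the slurry from sitting above pH 4, and higher recovery cannot distinguish them.

Labs' results differ even for rabbit antibody, so elute matched sheep aliquots at both strengths, at 20 mg/mL, measuring IgG, purity and pH. Keep 50 mM if it suffices. If not, try titration only when its eluate is well above pH 4. Otherwise, start with two 0.5 M elutions.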